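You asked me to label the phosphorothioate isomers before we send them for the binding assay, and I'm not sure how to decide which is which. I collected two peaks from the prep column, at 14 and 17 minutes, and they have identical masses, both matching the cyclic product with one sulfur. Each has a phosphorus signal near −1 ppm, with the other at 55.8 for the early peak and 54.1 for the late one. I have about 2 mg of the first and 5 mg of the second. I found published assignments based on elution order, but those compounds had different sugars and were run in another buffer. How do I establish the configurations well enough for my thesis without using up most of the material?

Use stereoselective enzyme digestion, which needs under 100 micrograms of each. My provisional bet is early Sp and late Rp, since Rp cyclic dinucleotides often elute later on reversed phase and resonate further upfield, but neither trend is proof. Send them now as isomers A and B, with retention times and shifts.

1. Incubate about 10 nmol of each in 50 microlitres at 37 °C with nuclease P1 (pH 5.3, with zinc), which prefers Sp linkages. Separately, use snake venom phosphodiesterase (pH 8.5, with magnesium), which prefers Rp.

2. Include enzyme-free blanks and, if available, the all-phosphate parent and a known phosphorothioate.

3. Run LC-MS at 1, 4 and 24 hours. Identify the fragments, because a gain of 18 may only mean that the ordinary phosphate has opened.

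Opposite preferences at the sulfur-bearing linkage, supported by your NMR, make a defensible thesis assignment. Resistance alone does not, since modified sugars can block digestion and P1 cleaves 2',5' linkages poorly.

If neither digests, try ROESY with conformational modelling, which returns your sample but gives only a tentative assignment. For a firm one, ask the assay group about a high-resolution protein cocrystal structure, usually possible with under 1 mg of ligand.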